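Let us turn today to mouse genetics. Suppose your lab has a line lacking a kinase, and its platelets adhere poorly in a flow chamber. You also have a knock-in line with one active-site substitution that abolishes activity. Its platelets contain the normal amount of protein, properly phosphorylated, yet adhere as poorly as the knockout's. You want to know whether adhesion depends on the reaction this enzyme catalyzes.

Data like these arise whenever a substitution removes something the platelet needs. That might be phosphate transfer. But the active site also holds nucleotide and influences the protein's shape, so partner binding could be lost too, with nothing amiss on your blot.

Remember PKCα. Its D463N and D463H forms are both primed and inactive. The first loses over a thousandfold in ATP affinity and is regulated abnormally. The second loses about a hundredfold and resembles, or outdoes, wild type. Your choice of allele can decide your answer, so above all you need more than one.

First, before breeding anything, purify several substitutions, including your existing one, and confirm that they are inactive. Be careful with the ATP-binding lysine, since changing it can impair priming.

Second, titrate ATP and ADP. For thermophoresis, use 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold nucleotide dilutions from millimolar levels. Without saturation, report a lower bound on Kd. A thermal shift at one concentration will not do, because weak binders are stabilized too.

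Third, calculate occupancy as [ATP]/([ATP] + Kd), ignoring ADP. Assume 2 mM ATP and a wild-type Kd of 5 µM. A hundredfold loss leaves 80% occupied, but a thousandfold loss leaves 29%.

Fourth, follow phosphorylation, turnover and fractionation in stimulated cells, and favor the mutant that tracks wild type.

Fifth, measure adhesion with at least two inactive knock-ins, wild type and the knockout, confirming that the mutants match wild-type protein levels.

If either mutant supports adhesion, catalysis is dispensable in that setting, although excessive adhesion would hint at a bypass. If both fail, including a normally regulated one, corroborate with acute inhibition, remembering that ATP-competitive drugs also change conformation.

Occupancy remains an unproven explanation, and laboratories have not all seen the same pattern. Test it for your kinase before assuming histidine is best.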